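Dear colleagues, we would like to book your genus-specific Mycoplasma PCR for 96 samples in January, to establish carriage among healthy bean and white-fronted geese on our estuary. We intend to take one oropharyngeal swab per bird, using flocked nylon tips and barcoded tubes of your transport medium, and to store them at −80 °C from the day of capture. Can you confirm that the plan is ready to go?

Thank you for writing before the catch. One item needs changing, which is the part of the bird that will stand in for the rest. Our controls can show that a reaction worked, but not that the material came from tissue the bacteria colonise. When it comes from elsewhere, we return technically perfect negatives for animals that are carriers.

Your oropharyngeal swabs are in that position. They suit the respiratory mycoplasmas familiar from other birds, but goose mycoplasmas mostly turn up in the cloaca and reproductive tract. We would expect a nearly blank plate, and your report could understate carriage tenfold or more.

Please switch to cloacal swabs. Carriage at that site is common in wild geese with no sign of illness, and both your species are among those for which the advice is best supported. The evidence is still modest, so we can't promise a percentage, but a positive majority would be unsurprising.

Your tips, tubes and freezer are all suitable. Ask handlers to go gently 1–2 cm into the vent and turn the swab against the wall so that it picks up lining. Keep the tubes cool until frozen. We will include an internal amplification control to catch inhibition by faeces. On the submission sheet, enter the host species and "cloaca" against each barcode.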